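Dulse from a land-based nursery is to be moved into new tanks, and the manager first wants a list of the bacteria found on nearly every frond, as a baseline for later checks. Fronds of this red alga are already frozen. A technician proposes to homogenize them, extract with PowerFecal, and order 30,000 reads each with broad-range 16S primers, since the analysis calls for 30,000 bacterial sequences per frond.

**1. What would a list produced this quickly get wrong?**

It could omit bacteria that really are on every frond. Homogenizing releases chloroplast DNA, which competes for the primers, so scarce residents drop below detection. Homogenates can also inhibit PCR, and bead-beating kits tend to increase chloroplast carryover. Switching to swabs would still tear the surface cells.

**2. What should happen at the bench instead?**

The key is to lift off whole bacteria and leave the dulse behind, which remains possible after freezing.

- Trim holdfasts and growth zones from thawed fronds, and divide 1.5–5 g into pieces of similar size.
- Cover with sterile phosphate-buffered saline plus 1% of the detergent–enzyme cleaner BFR Peroxyvir. Saline alone releases few cells. Test any replacement first, as lysed bacteria will be lost.
- Agitate for two hours at 25 °C and 180 rpm.
- Sediment algal fragments for 15 minutes at 300 × g, saving the supernatant.
- Collect its bacteria for 10 minutes at 10,000 × g and 4 °C.
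- Extract the pellet with a bead-free kit such as GeneJET Genomic. For kelp, where purity outweighs yield, QIAamp Fast DNA Stool would come first.
- Amplify the extract neat, at 1:10 and at 1:100. If only diluted template works, clean it further.

**3. How much sequencing and checking does the baseline need?**

Total depth equals the bacterial target divided by (1 − f), where f is the chloroplast fraction. Even washed red algae can lose around two-fifths of their reads, which would mean ordering 50,000 here.

The evidence is narrow, so measure f on triplicate dulse pieces, and compare methods on bacterial counts and the share of taxa present in all three. Where autofluorescence permits, inspect SYTO9-stained surfaces before and after washing. Include reagent blanks in the run, because contaminants can resemble universal residents. Keep one protocol for later checks, since methods alter abundances and the most accurate is unknown.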